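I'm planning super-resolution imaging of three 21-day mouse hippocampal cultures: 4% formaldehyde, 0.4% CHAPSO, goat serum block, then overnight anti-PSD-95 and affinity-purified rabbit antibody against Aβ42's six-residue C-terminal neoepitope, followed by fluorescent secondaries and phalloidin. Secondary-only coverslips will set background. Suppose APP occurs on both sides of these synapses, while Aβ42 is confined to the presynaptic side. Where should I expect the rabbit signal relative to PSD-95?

The first thing to weigh is whether APP could add a postsynaptic signal. Your antibody needs the free carboxyl end created by cleavage at residue 42. In APP and its C-terminal fragments, those six residues continue into the membrane-spanning chain. Even if APP were a hundredfold more abundant, it would need roughly 1% of Aβ42's labelling per molecule to compete. That is unlikely for a good end-specific antibody, although secondary-only coverslips don't test it.

CHAPSO at 0.4% is about 6.5 mM, near its critical micelle concentration, and can support γ-secretase activity. Could it allow new Aβ42 to form overnight? The enzyme turns over only a few times per hour at best, and formaldehyde will have crosslinked both it and its substrate, so production should be negligible.

Could the two sides blur together? PSD-95 lies roughly 40–50 nm from the presynaptic membrane, and the bouton extends several hundred nanometres further. Antibody displacement of about 15–20 nm and resolution of about 30–60 nm will blur only the nearest puncta.

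Expect rabbit puncta on the presynaptic side, facing PSD-95 and the phalloidin-rich spine head, roughly 50–300 nm from the PSD-95 band. Measure side-view synapses, since face-on ones can overlap in projection.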